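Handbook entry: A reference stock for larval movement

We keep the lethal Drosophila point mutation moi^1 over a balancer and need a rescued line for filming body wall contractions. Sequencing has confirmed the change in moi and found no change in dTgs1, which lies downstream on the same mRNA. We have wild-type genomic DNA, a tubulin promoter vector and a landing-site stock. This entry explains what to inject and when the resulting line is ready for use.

1. Clone moi and dTgs1 together, both intact and naturally arranged. Expect moi^1 to cost about half the dTgs1 protein despite its normal coding sequence. Supplying moi alone, or with inactive dTgs1, can restore survival while leaving the animals impaired.
2. Use the tubulin promoter, because it is known to support rescue. A native promoter needs its own validation.
3. Run replicate dTgs1 westerns on control, mutant and rescued larvae before the mutants die. Divide each band by its loading control, then by that ratio in controls. Look for recovery to about 1, since survival may need less protein than movement does.
4. Score wing expansion in every emerging adult, because discarding malformed flies conceals incomplete rescue.
5. Compare contractions per minute with background-matched wild type. A sluggish reference would mask defects in experimental larvae.
6. Compare zero, one and two transgene copies in wild type, with matched landing-site controls, to test whether extra dosage does harm.

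The depletion is established only for this allele, and its mechanism is unknown. Repeat the blots for any other allele.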